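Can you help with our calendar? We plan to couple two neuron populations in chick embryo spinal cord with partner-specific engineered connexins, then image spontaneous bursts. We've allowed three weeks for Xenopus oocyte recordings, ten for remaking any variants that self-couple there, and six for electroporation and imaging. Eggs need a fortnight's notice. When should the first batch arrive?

Your date hangs on ten weeks of rebuilding, triggered by results from a species you won't be working in. Proteins don't always keep the same binding habits across hosts, so some of that work could be needless.

One engineered connexin is known to self-couple in oocytes but not detectably in mammalian cells or animals, and nobody knows why. Mammalian projects should therefore let mammalian cells settle redesign. I can only suspect something similar in chick, but you could lose a term fixing good constructs.

Have eggs arrive by week four, and insert a testing block before any remaking. Record like and unlike pairings in chick cells, oocyte positives included, starting with about ten pairs each plus untransfected controls. Check that the proteins reach the membrane and that native coupling isn't hiding a leak. Spend the ten weeks only on variants that still self-couple there.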